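When does a harmless control stop being harmless? A fluorescent tag, used as the reference in protein toxicity tests, can kill cells with poor protein quality control, probably through the strain of expressing it. Dividing by the tag's result then makes those vulnerable cells look robust.

Likewise, blank artificial saliva causes no consistent rise of the inflammatory cytokine IL-8 in three-dimensional oral tissue, but can raise it strongly in monolayers, masking a dissolved product's effect. Nobody knows why. In each case, inertness depends on the recipient.

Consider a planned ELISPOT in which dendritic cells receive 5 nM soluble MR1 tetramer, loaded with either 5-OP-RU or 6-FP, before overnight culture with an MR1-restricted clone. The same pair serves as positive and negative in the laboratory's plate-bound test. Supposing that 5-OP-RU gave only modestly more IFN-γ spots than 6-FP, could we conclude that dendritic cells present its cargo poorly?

The inference rests on a comparator trusted from another setting, and an active comparator narrows the gap just as a weak treatment does. The 6-FP tetramer corresponds to the tag or saliva, and the dendritic cell culture to the susceptible recipient. Efficient presentation could thus be dismissed as poor.

The conclusion must wait, because concentrated MR1/6-FP can activate a clone in the presence of dendritic cells despite being negative when plate-bound. This is known for one clone, and no mechanism is established. Meanwhile, 5-OP-RU is half-maximal at roughly 0.2–1 pM, so at 5 nM it has long since saturated. Dilute both tetramers in parallel to well below 0.1 pM, comparing every dose with dendritic cells and clone alone. Judge presentation where the agonist curve is still climbing and the control matches those reagent-free wells.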